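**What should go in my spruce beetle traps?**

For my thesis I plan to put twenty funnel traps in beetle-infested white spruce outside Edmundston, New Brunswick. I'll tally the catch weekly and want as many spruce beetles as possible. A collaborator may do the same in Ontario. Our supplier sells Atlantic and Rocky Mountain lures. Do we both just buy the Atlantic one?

**Best answer**

What stands out is that your site is an infested New Brunswick stand, exactly where both products are known to fall short. MCOL, seudenol and spruce terpenes will get you several times the Atlantic lure's spruce beetle catch, with less than a fifth of its catch of the predator *Thanasimus dubius*.

For Edmundston, do this:

1. Hang racemic MCOL and racemic seudenol on every trap, each giving off 2 to 4 mg per day at 25°C.
2. Add spruce terpenes giving off 120 to 130 mg per day at 25°C. Skip frontalin.
3. Identify everything. Eastern larch beetles can be around a quarter of your *Dendroctonus*, and neither this blend nor the Atlantic lure reliably avoids them.
4. If sex matters, plan on about one female in four spruce beetles.

Two aims would change my advice. To sample *T. dubius* too, keep a frontalin lure. To compare with surveys or thresholds built on the Atlantic lure, keep it until you've calibrated the two side by side, or the switch could masquerade as a population surge.

Ontario is less certain. The blend could suit eastern beetles' own chemistry, or just be a stronger attractant generally, and it isn't settled whether dropping frontalin helps. The advantage also isn't established for sparse populations or trap trees.

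Your collaborator should compare three baits during local flight, all with the same terpenes: the commercial lure, MCOL plus seudenol, and that pair plus frontalin at 1.5 mg per day at 20°C. They should use about ten randomized blocks, space traps at least 15 m apart, and count spruce beetles and predators. That tells them what works there, though not why. They should switch only to a candidate that wins consistently across blocks. If both win, frontalin stays only if the additional beetles justify any additional predator bycatch.

For your own twenty traps, buy the MCOL blend now.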